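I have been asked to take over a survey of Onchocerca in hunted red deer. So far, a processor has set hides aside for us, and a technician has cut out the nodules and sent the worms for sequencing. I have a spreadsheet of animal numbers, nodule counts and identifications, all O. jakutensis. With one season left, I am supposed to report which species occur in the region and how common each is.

My first concern is what stayed at the processor. Both nodule formers are called subcutaneous, but skinning divides that layer. O. jakutensis comes off with the hide, and O. flexuosa tends to remain in the fascia of the back muscles. I could get this spreadsheet even if both were common, however much we sequenced.

For the existing animals, I will report the proportion with confirmed O. jakutensis and call O. flexuosa inadequately sampled. The coming season needs a new routine.

1. I will arrange to attend skinning, before trimming, and tag each hide to match its carcass. This access matters most. Deer will be chosen regardless of visible nodules.
2. I will search the inner hide, especially the lower back and thighs, then the carcass fascia from shoulder blades to sacrum and on the thighs.
3. I will log each nodule's surface and body region, marking any unavailable surface as unexamined.
4. Since the question includes species without nodules, I will take skin pieces of roughly 8 by 10 cm from the carpal joints and sternum. Methylene blue shows free worms such as O. skrjabini, but I will digest shaved skin with subtilisin, which is more reliable.
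5. I will identify worms from both surfaces by morphology and nd5 or cox1. Position is insufficient, since even O. jakutensis can lie free over the sternum. O. garmsi may lack reference sequences.
6. I will tabulate species by surface, because evidence for the separation is limited and our processor's technique may differ.
7. I will calculate each prevalence from deer examined in the appropriate tissue.

If a species never appears among n deer, its upper 95% limit is about 3/(n × s), where s is my chance of detecting an infected animal. For O. flexuosa on the old hides, s could be almost zero, so I will give no limit.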